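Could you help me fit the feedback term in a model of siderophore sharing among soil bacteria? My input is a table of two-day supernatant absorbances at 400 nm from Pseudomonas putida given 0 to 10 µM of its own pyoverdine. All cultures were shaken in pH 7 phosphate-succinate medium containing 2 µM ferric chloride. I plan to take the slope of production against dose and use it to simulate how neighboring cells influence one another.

A slope fitted to that table could give your feedback term the wrong sign. Ferric chloride leaves cells iron-limited in neutral phosphate, so production is already high at zero dose. Supplied pyoverdine improves iron delivery, and the resulting decline can conceal induction. You need a series that starts from repressed cells. Fresh 2 µM ferrous sulfate can provide that through two aerated days without a synthetic chelator.

1. Make iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7, using acid-washed glassware.
2. Add pyoverdine at 0, 1, 2, 5 and 10 µM to replicate flasks. It must precede the iron so that binding can occur before precipitation.
3. Make a fresh 1 mM stock of FeSO₄·7H₂O (27.8 mg per 100 mL), pass it through a 0.2 µm filter, and promptly add 2 mL per liter. Keep a parallel ferric chloride series.
4. Include flasks with only 1 µM ferrous sulfate. Binding is one-to-one, so these show whether the iron left over at your lowest dose still represses.
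5. Inoculate lightly and shake for two days at room temperature.
6. Read the supernatants in a 1 cm cuvette and calculate net synthesis as A400/0.019 minus added pyoverdine, in µM.
7. Before fitting, confirm that the zero-dose ferrous cultures grew and made almost none. Otherwise, find the lowest repressing iron concentration and repeat.

Estimate induction from the ferrous series, keeping the two salts separate. Inspect the curve before assuming a straight line, because the response may follow the iron-pyoverdine complex and flatten at low doses. If possible, account for iron delivery with a foreign pyoverdine that supports growth of a mutant lacking your strain's own pyoverdine receptor.

Support for this design is limited to one strain and medium. Repression does not show that the iron remains ferrous, and receptor-mediated feedback should remain a stated assumption of your model.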